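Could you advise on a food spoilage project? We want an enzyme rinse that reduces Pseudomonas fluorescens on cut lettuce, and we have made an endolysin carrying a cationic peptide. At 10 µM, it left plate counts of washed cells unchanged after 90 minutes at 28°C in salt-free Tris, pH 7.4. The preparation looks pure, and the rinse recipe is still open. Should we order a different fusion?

Hold the order until you have varied buffer, pH and exposure together. Leaving out salt does not ensure that a fusion can work. Near-neutral Tris can conceal substantial killing that appears in HEPES or at slightly higher pH. I cannot say whether your Pseudomonas enzyme behaves this way, but it is easy to check.

Prepare 20 mM Tris and 20 mM HEPES at both pH 7.4 and 8.0, adjusting them at 28°C, which suits your organism. Add roughly a million washed CFU/mL and either enzyme or an equal volume of storage buffer. Neutralize and plate at 0, 1, 3, 6 and 12 hours. For each pair with a healthy control, take log10(control CFU/treated CFU).

If nothing works, move on. If a condition gives at least one log in three separate cultures, titrate the dose and try a food-compatible rinse on lettuce, using your actual temperature, contact time and spoilage isolates. Cold, salts and leaf juices could each erase the activity, so success in buffer only earns the protein that next test.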